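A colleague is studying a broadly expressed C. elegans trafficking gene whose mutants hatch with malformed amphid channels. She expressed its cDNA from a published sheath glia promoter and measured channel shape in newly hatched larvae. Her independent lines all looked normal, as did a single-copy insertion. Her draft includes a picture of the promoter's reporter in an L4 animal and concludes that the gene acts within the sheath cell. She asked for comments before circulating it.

The channel forms in the embryo, so an L4 picture cannot show which cells supplied the rescuing protein. Promoter specificity can change with stage. The pgp-12 and glt-3 promoters, for example, are called excretory cell-specific, yet their reporters also appear in other embryonic tissues. That observation is qualitative, and no false rescue has been demonstrated, but her promoter deserves checking. Her lines all share it, so their agreement does not help.

She should proceed as follows.

1. Define when the gene must act, including the embryonic stages when the channel forms.
2. Image whole embryos throughout that window with a reporter for her exact fragment, ideally at matching copy number. This is the most important step.
3. If other cells express it, find candidate drivers in expression databases and screen their reporters. For the excretory cell, the cleaner choice is the 785 bp upstream of the T28H11.8 start codon. She needs a glial equivalent.
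4. Check onset with the reporter and single-cell RNA data, since failed rescue from a late driver is ambiguous.
5. Repeat the rescue with the validated driver. To test necessity, tag the endogenous protein with ZF1 and express ZIF-1 from that driver. Endogenous ZIF-1 degrades tagged proteins in early embryonic somatic cells, so she should use zif-1(gk117) if the protein is needed then.
6. Confirm that tag-only animals without a driver hatch normally, and that both they and driver-only animals have normal channels. Verify that the protein disappears from the sheath but persists in its neighbors. Place the tagged allele over a null, where a worse phenotype suggests incomplete depletion.

For now, the draft should say that rescue is consistent with action in the sheath cell, but that other embryonic tissues may contribute.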